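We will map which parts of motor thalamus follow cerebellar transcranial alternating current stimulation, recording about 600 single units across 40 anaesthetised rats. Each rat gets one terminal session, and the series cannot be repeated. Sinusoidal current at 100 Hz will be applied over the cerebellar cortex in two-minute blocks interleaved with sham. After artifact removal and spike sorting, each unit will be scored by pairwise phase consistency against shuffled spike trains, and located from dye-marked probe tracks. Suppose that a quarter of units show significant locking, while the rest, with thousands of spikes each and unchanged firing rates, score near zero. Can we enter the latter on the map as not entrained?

The first consideration is sensitivity. Pairwise phase consistency estimates the squared length of the mean phase vector. With 3,000 spikes, a vector length of about 0.03 is detectable, corresponding to a sinusoidal rate modulation of roughly 6%. Too few spikes is therefore a poor explanation for the null scores. Locking in a quarter of units, provided it is not residual artifact, shows that stimulation reaches the circuit. Unchanged rates argue against wholesale spike loss during cleaning, but say little about timing, since entrainment can rearrange spikes without adding any.

The score does, however, measure only concentration around one phase. At 100 Hz, a unit firing in two equal clusters 5 ms apart has phase vectors that cancel. It scores near zero however precise its timing and however many spikes are collected, and comparison with shuffled trains does not change that. Even a 55:45 split between perfectly sharp, opposite peaks gives only 0.01.

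Such a pattern is physically plausible here. The cerebellar cortex is tightly folded, so Purkinje cells on opposite walls of a folium can be polarised in opposite directions by the same field. Populations driven on alternate half-cycles can then converge through the deep nuclei onto thalamus. Transmission delays would shift the two peaks without erasing them. Jitter could erase them, but 1 ms of it leaves about 45% of a 200 Hz modulation, easily detectable if the drive is substantial, whereas 2 ms leaves only about 4%. The pathway is fast enough that the former cannot be excluded. Because its projections are topographic, missed units could also cluster and create a false boundary on the map.

These units should not yet be entered as not entrained, since some could be strongly locked twice per cycle. The existing spikes can settle this without more rats. Each unit's full cycle histogram should be tested for nonuniformity, including the second harmonic, against sham data given the same artifact and cleaning. Units that remain flat can then be mapped as showing no detectable entrainment under these conditions.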